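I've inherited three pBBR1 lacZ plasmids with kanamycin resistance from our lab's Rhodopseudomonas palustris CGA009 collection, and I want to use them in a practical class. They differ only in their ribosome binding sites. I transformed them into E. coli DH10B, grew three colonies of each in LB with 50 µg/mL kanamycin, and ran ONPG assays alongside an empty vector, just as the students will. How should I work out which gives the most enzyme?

Most people would calculate Miller units and compare the means, and that is right here.

These plasmids would need more care in CGA009. Kanamycin stops that strain slowly, and although it maintains a pBBR1 red fluorescent reporter, switching to lacZ or to an RSF1010 origin can leave fewer plasmids than chromosomes. Gentamicin is the default there, backed by a wild-type killing test and a copy number measurement on the very plasmid being used.

Your cultures, however, are DH10B. Kanamycin at your dose kills sensitive laboratory E. coli efficiently and routinely maintains pBBR1 in it, so keep the marker and analyze what you have.

Calculate Miller units as 1000 × (A420 − 1.75 × A550) / (t × v × OD600), where t is the reaction time in minutes and v is the culture volume assayed in milliliters. Use reactions stopped while color was still developing linearly. Subtract the empty vector value, then plot the three colonies and their mean for each plasmid. The highest mean identifies your best producer, provided its lead clearly exceeds the scatter between colonies.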